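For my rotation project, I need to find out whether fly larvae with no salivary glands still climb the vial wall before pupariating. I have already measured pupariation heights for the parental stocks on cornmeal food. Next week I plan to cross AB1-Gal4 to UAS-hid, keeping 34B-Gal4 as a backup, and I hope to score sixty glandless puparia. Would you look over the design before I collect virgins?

Pairing hid with a listed gland driver is the natural first attempt, but neither AB1 nor your backup leaves larvae alive in that cross. C147 and T155 fail likewise. They probably all express in tissues the larva cannot spare, so extra vials are unlikely to save the project.

Get an hsp70-Gal4 line built from GawB and leave it unshocked. Its constant activity in the salivary glands is enough for ablation, and the animals can still pupariate.

Begin with a nuclear GFP cross to make sure that each instar glows only in the glands. Next, set up hid-plus-GFP and GFP-only crosses at 25°C. Never let them reach 30°C, or Gal4 may come on everywhere. Give both fresh paste of about one part dry yeast to one part water, kept equally moist, and repeat your baseline heights on this food. Look for absent glands in hid larvae and clear ones in controls.

The yield is uncertain, so first measure the proportion of hatchlings that pupariate. Divide sixty by its lower confidence limit to get your minimum starting number.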